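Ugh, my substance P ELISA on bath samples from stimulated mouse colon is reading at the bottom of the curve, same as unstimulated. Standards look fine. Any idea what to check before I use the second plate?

Most likely the substance P is too dilute or is being degraded before you measure it. Colon releases very little, and its peptidases are fast. Incubate opened tissue in just 200 to 300 µL for five to ten minutes, with thiorphan and captopril at about 10 µM each. Add 0.1% BSA and use low-binding tubes, since the peptide also sticks to plastic, then chill and freeze promptly.

Before committing the plate, run two or three strips. Include a mid-curve spike in kit diluent, in fresh bath buffer, and in buffer incubated with colon. Poor recovery in fresh buffer suggests matrix interference or sticking, so make your standards in that buffer. Loss only with tissue points to degradation. If all recover, you have too little release, so check the stimulus against 1 µM capsaicin or 60 mM KCl. A neutralised acid extract of colon makes a useful positive control.

Also check which end of the curve you're on. Most substance P kits are competitive, so low absorbance means high peptide or interference with binding, in which case try diluting the samples.

If levels really are below detection, concentrate on a C18 cartridge, or switch to CGRP if you only need a measure of sensory peptide release. It's usually easier to detect, and much of the colon's substance P is enteric anyway.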